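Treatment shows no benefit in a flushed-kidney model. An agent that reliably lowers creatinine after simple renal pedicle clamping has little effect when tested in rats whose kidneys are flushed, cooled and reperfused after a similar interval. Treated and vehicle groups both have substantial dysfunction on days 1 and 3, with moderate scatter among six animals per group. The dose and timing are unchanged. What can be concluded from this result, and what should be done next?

You can conclude only that this regimen showed no clear benefit here. Six per group could miss a moderate effect, so check the confidence interval.

1. The flush may have washed out the agent, especially if given beforehand. Measure kidney levels, and add it to the flush or redose at reperfusion.
2. Flush damage may dominate. Cold saline, if you used it, can cause worse, longer-lasting injury than brief warm clamping, possibly by promoting cell swelling. This varies between labs, so compare it with HTK preservation solution at 4°C under identical surgery. Also check for patchy reperfusion, run flush-only controls, and review pressure and rewarming.
3. Cold injury may depend less on the agent's target, which becomes plausible once exposure, fluid and technique are checked.

Once the fluid is settled, compare vehicle, original dosing and supplemented flush, with warm clamping as a positive control and probably 10 to 12 rats per group. Failure despite adequate exposure and measurable injury would suggest protection specific to warm ischemia.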